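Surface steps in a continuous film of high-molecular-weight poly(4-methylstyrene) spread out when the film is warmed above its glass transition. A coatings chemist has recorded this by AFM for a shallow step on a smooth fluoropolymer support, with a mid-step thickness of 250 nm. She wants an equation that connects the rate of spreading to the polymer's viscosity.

Curvature creates a pressure gradient p′. Shear carries a flux −h³p′/(3η), where h is thickness and η is viscosity. Sliding with slip length b adds −bh²p′/η, multiplying the flow by 1 + 3b/h.

For polystyrene on amorphous fluoropolymer, b scales as monomer size times monomers between entanglements, plateauing near 300–350 nm above roughly 100 kg/mol. Only short chains give tens of nanometres. Comparable slip here would make a no-slip viscosity fivefold low.

Her polymer needs its own calibration. She should obtain η from an identical film annealed alongside on bare silicon with b = 0, then fix η and fit b.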